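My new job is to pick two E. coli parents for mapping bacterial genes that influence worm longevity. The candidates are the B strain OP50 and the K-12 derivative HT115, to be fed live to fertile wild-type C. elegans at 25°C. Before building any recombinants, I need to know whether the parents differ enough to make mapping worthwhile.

A quick logrank result could make me discard a perfectly useful pair. HT115 gives these worms about 15% more mean lifespan, but the advantage arises early, and later deaths can hide it from logrank.

I will therefore commit in advance to the generalized Wilcoxon test, which weights deaths by how many worms remain at risk, and report logrank as well for late effects. Neither p-value measures how much there is to map. I will replicate the comparison and choose the parents using the confidence interval for their difference in mean lifespan.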